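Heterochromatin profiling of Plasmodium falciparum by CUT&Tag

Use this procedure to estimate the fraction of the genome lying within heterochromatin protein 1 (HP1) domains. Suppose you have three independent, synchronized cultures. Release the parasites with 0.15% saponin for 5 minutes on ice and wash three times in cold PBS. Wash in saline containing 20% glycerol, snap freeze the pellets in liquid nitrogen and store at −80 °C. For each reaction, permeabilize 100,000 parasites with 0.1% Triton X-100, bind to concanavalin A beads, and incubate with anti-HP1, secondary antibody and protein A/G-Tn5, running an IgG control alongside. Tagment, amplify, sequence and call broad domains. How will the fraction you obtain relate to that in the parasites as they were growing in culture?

I want to know whether anything between harvest and tagmentation could move HP1 or change where I detect it. Saponin opens the red cell and vacuolar membranes while largely sparing the parasite, and cold PBS removes haemoglobin and slows chromatin turnover. Glycerol limits ice damage, Triton admits the antibodies, and concanavalin A holds the material on beads. Poor bead capture would cost library complexity, but should not select particular genomic regions.

My first concern is that unfixed HP1, which exchanges dynamically, might be lost during freezing, permeabilization or the long incubations. To change the fraction, it would have to vanish from whole stretches of chromatin or settle on new ones. Yet its binding mark, H3K9me3, is covalent and stays in place, and the domains contain dense arrays of sites over tens of kilobases. Partial loss should lower the signal while leaving the boundaries much the same. Snap freezing in glycerol gives little opportunity for remodelling.

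Then I consider Tn5 and PCR, both of which can underrepresent very AT-rich DNA in a genome that is about 80% AT. Tn5 can also tag open chromatin without antibody guidance. These effects matter for peak heights and narrow features, but I am measuring the span of broad, strongly enriched domains. Local gaps are bridged in domain calling, the usual high-salt washes suppress untargeted tagging, and IgG reveals that background. Repetitive subtelomeres add some mapping uncertainty, so I would treat unmappable sequence consistently in the numerator and denominator.

I expect the measured fraction to approximate that in the growing parasites, roughly a tenth of the genome, concentrated at subtelomeres and a few internal islands containing var and other variant genes. It will be a population estimate for the sampled stage, with modest dependence on boundary calling, and I see no reason for this handling to inflate or shrink it substantially.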